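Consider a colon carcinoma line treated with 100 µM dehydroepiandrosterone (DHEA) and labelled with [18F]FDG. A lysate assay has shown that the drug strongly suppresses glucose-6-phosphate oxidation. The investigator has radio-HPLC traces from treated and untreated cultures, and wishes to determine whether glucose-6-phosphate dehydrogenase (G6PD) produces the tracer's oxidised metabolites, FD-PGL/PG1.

Inhibition measured with the natural substrate does not predict even the direction of tracer metabolism. DHEA and G6PDi-1 can raise both uptake and FD-PGL/PG1, although G6PD knockdown lowers this product and hexose-6-phosphate dehydrogenase (H6PD) knockdown barely affects it. The drug comparison could therefore exclude the responsible enzyme. Proceed as follows.

1. Assay lysates with glucose-6-phosphate and FDG-6-phosphate separately, with and without drug. Use 30 mM substrate and 0.6 mM NADP+, reading at 340 nm.
2. Knock down G6PD and H6PD in separate cultures, and immunoblot both at about 72 hours. The assignment rests on these cultures.
3. Label them for one hour in 1 g/L glucose, alongside controls and cells given each inhibitor.
4. Extract in cold 3:1 methanol and buffered saline, then separate by strong anion-exchange radio-HPLC.
5. Divide the combined lactone and acid area by the total peak area, and multiply by uptake per cell.

Credit an enzyme only if its depletion lowers the peak. The evidence is limited and laboratories disagree, so verify these directions in your own line.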